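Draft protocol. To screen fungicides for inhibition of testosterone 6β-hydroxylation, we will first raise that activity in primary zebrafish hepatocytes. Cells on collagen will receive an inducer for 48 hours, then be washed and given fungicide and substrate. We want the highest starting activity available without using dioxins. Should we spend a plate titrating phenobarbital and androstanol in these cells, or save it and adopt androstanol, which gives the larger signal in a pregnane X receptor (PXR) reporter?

Comments. Saving the plate assumes that an order of merit survives a change of cell type. It need not, because each cell type handles chemicals in its own way, and a compound that persists in one may dwindle in another.

Here a steroid would move from reporter cells into liver cells, which may clear it faster. That explanation is untested, but androstanol does fall short of its reporter ranking. Expect millimolar phenobarbital to give about twice as much 6β-hydroxylation, even though fish lack its familiar mammalian mediator, the constitutive androstane receptor. Adopting androstanol could halve the signal against which you measure inhibition.

The reporter is a fair guide to concentration and an unreliable guide to the maximum. Since the evidence for exact rates is thin, spend the plate as follows.

1. Bracket the expected half-maximal concentrations, about 20 μM for androstanol and 0.9 mM for phenobarbital.
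2. Take phenobarbital to about 3 mM, because stopping at 100 μM would miss most of its effect.
3. After 48 hours, check viability, wash, and measure the 6β product separately from other testosterone metabolites.
4. Pretreat the screening plates with whichever condition gives the highest activity in healthy cells, most likely 2–3 mM phenobarbital.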